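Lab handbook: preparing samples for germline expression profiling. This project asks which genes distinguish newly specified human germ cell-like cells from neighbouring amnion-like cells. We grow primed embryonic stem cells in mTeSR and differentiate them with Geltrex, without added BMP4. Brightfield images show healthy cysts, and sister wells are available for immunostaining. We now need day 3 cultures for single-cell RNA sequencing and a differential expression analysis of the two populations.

The comparison requires both populations, and their presence depends on when the matrix goes on.

1. Plate 30,000 cells/cm² on 1% Geltrex in mTeSR with 10 µM Y-27632, which protects dissociated cells.
2. Two hours later, overlay with cold-mixed 4% Geltrex in mTeSR, still containing Y-27632. Early addition lets germ cell-like cells arise beside the amnion-like cells that induce them. Waiting until 24 hours gives healthy-looking epiblast-like or amniotic cysts without germ cell-like cells, and deeper sequencing cannot recover an absent population.
3. Remove Y-27632 at 24 hours from plating, and replace the overlay daily to maintain the matrix.
4. Before making libraries, stain a day 3 sister well for TFAP2C, SOX17 and NANOG, since SOX17 alone could indicate endoderm. Divide triple-positive cells by total cells.
5. Divide the number of germ cell-like cells you need by that fraction to estimate how many cells to capture. The fraction is usually a few percent. If it is zero, check overlay timing and concentration, then replate.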